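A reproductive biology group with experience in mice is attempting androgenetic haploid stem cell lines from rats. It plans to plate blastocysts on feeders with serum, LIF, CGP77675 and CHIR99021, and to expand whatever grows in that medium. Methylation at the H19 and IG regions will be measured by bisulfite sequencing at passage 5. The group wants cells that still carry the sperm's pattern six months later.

Question 1. Would a good result at passage 5 justify the plan?

It would not. Mouse lines kept in serum with these inhibitors start out well methylated and lose the marks gradually. Lost imprints should not be expected to return, so the medium must change before any decline appears.

Question 2. What schedule should the group try?

It should borrow the mouse schedule, in which serum is withdrawn while feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF are present all along. Zona-free blastocysts go into DMEM with 15% fetal bovine serum. One or two passages later, the cells move to serum-free N2B27 and stay there. The initial serum matters because mouse outgrowths cannot be propagated when started without it.

Question 3. How far can this be trusted in rats?

It is untested there, and rat cells may differ in their serum tolerance and inhibitor doses. The group should pilot it, record which outgrowths passage, and sequence both regions early and at six months. Global methylation cannot substitute for those assays.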